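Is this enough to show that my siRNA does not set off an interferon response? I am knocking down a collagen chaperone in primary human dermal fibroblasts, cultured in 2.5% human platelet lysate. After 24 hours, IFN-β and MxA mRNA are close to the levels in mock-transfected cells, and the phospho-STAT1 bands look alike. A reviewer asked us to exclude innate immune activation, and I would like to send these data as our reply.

Writing "no activation" now could mistake two stimulated samples for two resting ones. Platelet lysate can turn on interferon signalling in glioblastoma cells, even at 2.5%. That evidence is slim and may not carry over to fibroblasts, but your mock wells cannot tell you, because they contain lysate too. The higher their baseline, the smaller any siRNA response looks as a ratio.

Grow some cells in 10% fetal bovine serum (FBS) beside your current culture, starting with two or three passages. Add an FBS plus heparin condition if your medium contains heparin. At equal density, compare untreated cells from three independent cultures for phospho-STAT1, total STAT1, IFN-β and MxA. Express every transcript result as 2^(−ΔΔCt) against the FBS control, so that a baseline difference stays visible.

When the FBS background is low and steady, check that interferon raises MxA and transfected poly(I:C) raises IFN-β. Then repeat your siRNA and mock transfections in FBS and send the reviewer that result. If both media prove equally quiet and similarly responsive, your original data stand.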